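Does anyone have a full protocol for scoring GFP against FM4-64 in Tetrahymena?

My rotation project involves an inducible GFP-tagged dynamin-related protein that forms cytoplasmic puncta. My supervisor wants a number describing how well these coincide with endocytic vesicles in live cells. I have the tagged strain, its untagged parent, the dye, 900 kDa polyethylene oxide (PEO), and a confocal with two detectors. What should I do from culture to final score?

Best answer: Cell selection needs the most care. Mounted Tetrahymena can form apparent multivesicular phagosomes that fill with FM4-64, increasingly with time and especially in PEO. Imaging every still, healthy-looking cell risks counting these as endosomes.

1. Induce just enough to see the puncta. Reduce food vacuole autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA.

2. Stain for five minutes with 5 µM FM4-64, pellet and resuspend. Mix 1:1 with 6% PEO immediately before mounting. A 6–10% thermogelling poly(ethylene glycol)-polyalanine stock also works, but you must still screen.

3. Watch a practice slide for stained, phagosome-sized bodies holding smaller vesicles. Learn to tell them from ordinary food vacuoles and posterior endosome clumps. Write down an exclusion rule, and retire later slides before affected cells become common.

4. Start imaging promptly and remount often.

5. **Hide GFP, inspect each cell's entire depth in the dye channel, and keep only cells with few or none of these bodies.** Skip affected cells entirely, as their other trafficking may be altered. Log rejections and minutes since mounting.

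6. Acquire both colors simultaneously in single planes. Threshold each separately to keep bright structures. For each channel, overlap equals summed intensity in pixels common to both masks divided by summed intensity in its own mask.

7. Graph overlap and rejection rate against mount age. If overlap drifts, compare new and old mounts at equal times after staining to separate mounting effects from normal transport.

8. Compare rejection rates with the untagged parent. Report bodies that appear immediately in only one strain, since they may be a real phenotype.

GFP-negative bodies holding a fraction f of the dye would multiply its score by 1 − f, whereas GFP-positive or autofluorescent ones could inflate it. These are expectations from a qualitatively described artifact, so do run the checks. Rethink the exclusion if your project turns to phagosomes or stress.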